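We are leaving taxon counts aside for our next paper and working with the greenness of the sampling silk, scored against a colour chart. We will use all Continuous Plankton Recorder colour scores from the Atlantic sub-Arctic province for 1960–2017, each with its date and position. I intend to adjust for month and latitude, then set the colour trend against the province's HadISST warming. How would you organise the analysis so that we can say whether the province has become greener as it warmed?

Start with the temperatures where the silk was towed. In this province, the recorder's locations do not follow the regional temperature trend, even after adjustment for latitude and month. They can stay flat or cool while the province warms. Your colour scores come from those same locations, so you could end up crediting greener silk to warming that the samples never showed.

1. Extract two HadISST datasets for 1960–2017: the monthly 1° cells matching your scores, and the province's full grid.
2. Fit each with temperature = month effect + a × (latitude − mean latitude) + b × (year − 1960) + Normal error.
3. Compare the two values of b and their 95% intervals. Ignore any constant temperature offset, which leaves a trend unchanged.

Expect the slopes to differ, by an amount that can match or exceed the whole warming signal of about 0.01–0.02°C per year. That does not necessarily make your colour trend biased. The cautious first step is to publish it as a change in colour at the sampled locations, with both temperature slopes beside it, and drop the claim about province-wide greening.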